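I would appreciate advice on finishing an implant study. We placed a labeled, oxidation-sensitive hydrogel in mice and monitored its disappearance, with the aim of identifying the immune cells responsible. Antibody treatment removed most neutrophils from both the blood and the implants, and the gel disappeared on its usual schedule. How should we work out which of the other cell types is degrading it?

Neutrophils are still candidates, because a small, constantly replenished remainder may provide all the oxidant required. Plan two tests before looking elsewhere. First, compare gel loss in gp91phox-deficient mice, whose phagocytes have no oxidative burst, with controls of the same sex and background. Second, clear the cells by irradiation, give a stem cell transplant, and examine implants before and as breakdown begins. If the mutation blocks degradation and returning neutrophils accompany its onset, functional neutrophils probably matter greatly. Both tests affect other lineages, so macrophages may still contribute.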